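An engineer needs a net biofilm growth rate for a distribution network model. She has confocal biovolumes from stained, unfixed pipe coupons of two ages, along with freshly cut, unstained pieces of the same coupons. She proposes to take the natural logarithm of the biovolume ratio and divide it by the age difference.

First inspect the largest clusters in XZ and YZ for dark cores, and count cells recovered from the matching pieces.

Measured biovolume is B = fV, where V is true volume and f is the fraction detected. Hence ln(B₂/B₁)/Δt = ln(V₂/V₁)/Δt + ln(f₂/f₁)/Δt. When enlarging clusters stain only externally, as can happen even in sparse films, f falls. The last term becomes negative and can cancel real growth.

If cores are dark and counts outpace biovolume, give the model ln(N₂/N₁)/Δt, where N is cells per area, and corroborate the increase with intracellular ATP.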